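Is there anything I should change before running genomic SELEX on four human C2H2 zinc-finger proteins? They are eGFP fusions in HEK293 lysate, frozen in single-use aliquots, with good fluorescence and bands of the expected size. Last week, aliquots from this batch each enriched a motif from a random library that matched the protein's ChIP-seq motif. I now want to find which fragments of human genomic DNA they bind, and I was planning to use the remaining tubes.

Go ahead with the tubes you have.

Protein source becomes a concern when you have no motif yet. Human zinc-finger arrays from lysate often enrich nothing despite looking well expressed, which is why wheat germ extract is the better starting point for untested ones. Your batch, however, has already selected motifs that agree with an independent assay. That is direct evidence that these preparations work. Source mainly influences whether a motif is recovered, and preferences generally agree when different sources succeed, so remaking these four would offer little.

Block your anti-GFP beads and plates with BSA for 15 minutes and wash. Capture the fusions for an hour at room temperature, then wash away the lysate. Add the genomic library for an hour in mild, zinc-supplemented buffer at pH 7 with about 140 mM KCl, and wash thoroughly. After each amplification, run an additional cycle with fresh primers and nucleotides and treat with mung bean nuclease.

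Sequence the input library for comparison, include a replicate and check that the enriched fragments are rich in the motifs you already know.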